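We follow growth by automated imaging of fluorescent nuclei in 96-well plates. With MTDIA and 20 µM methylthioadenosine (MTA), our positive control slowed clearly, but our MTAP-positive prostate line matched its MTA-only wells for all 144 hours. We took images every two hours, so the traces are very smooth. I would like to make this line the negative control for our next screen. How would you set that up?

First qualify it with at least 12 days of treatment. However often you image, six days can miss a line whose IC50 later becomes nanomolar, perhaps after temporary protection from extra MTAP. Your positive control may just respond sooner.

Run doses upward from 1 nM with 0, 10 and 20 µM MTA, renewing medium and compounds every 48 hours. Count viable cells and transfer to larger wells every four days. Normalize to matched MTA-only wells, accounting for cells discarded, and keep going if the IC50 is still decreasing. Adopt the line only if it never responds.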